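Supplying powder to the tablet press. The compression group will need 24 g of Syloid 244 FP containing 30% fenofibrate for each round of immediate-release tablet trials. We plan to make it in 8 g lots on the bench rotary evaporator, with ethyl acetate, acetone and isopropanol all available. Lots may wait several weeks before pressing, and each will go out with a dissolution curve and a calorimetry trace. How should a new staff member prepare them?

Boil the solvent off at atmospheric pressure, and save the vacuum for final drying.

1. Dissolve 2.4 g fenofibrate in 100 mL ethyl acetate. Powder made from boiling acetone loses release on storage, while isopropanol gives slower release and more crystals.
2. Add 5.6 g silica. Do not exceed 30% drug, because crystals develop during storage at 35%.
3. Rotate at 50 rpm and 77 °C, vented, until no liquid is visible, allowing up to 30 minutes. This step matters most for initial release. The customary 40 °C under vacuum lowers the dissolution curve by roughly 25 percentage points.
4. Now dry below 10 mbar for 30 minutes to remove residual solvent.
5. Test 500 mg of powder in 900 mL of 0.1 M HCl containing 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, with paddles at 37.5 °C, sampling from 5 to 120 minutes. An amorphous trace alone does not show that a lot is fast.
6. Confirm the expected release of over 80% within ten minutes, then send the lot out in closed vials.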